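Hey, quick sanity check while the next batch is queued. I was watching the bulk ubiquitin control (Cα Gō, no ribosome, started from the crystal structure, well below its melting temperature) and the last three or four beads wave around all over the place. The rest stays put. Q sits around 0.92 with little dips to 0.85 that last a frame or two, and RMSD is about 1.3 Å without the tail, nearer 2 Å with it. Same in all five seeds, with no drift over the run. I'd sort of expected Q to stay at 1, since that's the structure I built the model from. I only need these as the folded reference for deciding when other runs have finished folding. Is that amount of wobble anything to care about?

No, that's just what folded ubiquitin should look like, and those runs are fine as your reference. The last few residues, roughly 73 to 76, stick out from the fold and have very few native contacts, so the model has little to hold them in place. They're flexible in the real protein too.

Q is 1 for the crystal structure because you defined the contacts from it. At finite temperature, a few are always stretched past their cutoff, so a mean of 0.92 with brief dips to 0.85 is ordinary thermal motion. A core RMSD of 1.3 Å with no drift in five seeds tells the same story.

For deciding when other runs have finished, use the range you've just measured. I'd call a run folded when Q first reaches 0.90 and then averages above about 0.88 over the next 20 to 50 frames, so a brief dip doesn't reset the clock. Pair that with an RMSD below about 2 Å, fitted and measured on residues 1 to 72, so the tail doesn't affect the call. Keep the same temperature and contact definition as in these controls, and carry on with the next batch.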